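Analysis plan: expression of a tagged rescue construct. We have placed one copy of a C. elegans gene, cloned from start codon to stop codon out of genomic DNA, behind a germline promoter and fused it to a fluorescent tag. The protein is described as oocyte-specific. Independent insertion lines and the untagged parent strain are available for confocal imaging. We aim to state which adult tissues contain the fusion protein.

Our prediction will cover the whole construct. Starting from the promoter and narrowing by translational control could miss tissues, because the retained introns may contain enhancers.

Before imaging, we will list all native sequence and scan both intron strands for sites of tissue-defining factors, especially intestinal GATA factors. Chance yields about 2Lp matches, where L is total intron length and p is the per-position match probability, so hits will only nominate the intestine as a candidate. How often such introns drive gut expression is unknown.

The main analysis will use whole animals, including a long exposure. Gut granules autofluoresce, so we will subtract the mean intestinal intensity of identically imaged, age-matched untagged worms and judge the remainder against their variation. An excess specific to the tag's channel that recurs across insertions will count as probable transgene product.

Any such excess will prompt a search for intestinal transgene RNA, to distinguish synthesis from import, and a comparison with synthetic introns at the same locus. We will not infer native intestinal expression from the transgene.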